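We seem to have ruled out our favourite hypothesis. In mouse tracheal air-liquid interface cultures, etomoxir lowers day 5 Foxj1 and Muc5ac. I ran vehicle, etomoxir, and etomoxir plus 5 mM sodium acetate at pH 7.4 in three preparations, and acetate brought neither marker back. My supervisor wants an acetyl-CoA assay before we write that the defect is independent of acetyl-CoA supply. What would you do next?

Test acetate without etomoxir before buying the assay. At your dose, acetate or citrate can prevent these markers from rising despite correct pH, perhaps by feeding back on fatty acid oxidation. Higher acetyl-CoA would therefore not justify your conclusion.

Repeat all three conditions alongside acetate alone, matching sodium and adding a day 0 sample. From mean log expression, work out (acetate − etomoxir)/(vehicle − etomoxir). This approximates the largest fraction you could rescue. If it is close to zero, your negative result says nothing about shortage. Look for a lower dose that permits differentiation, retry the rescue, and then assay acetyl-CoA.

Also try creating the shortage without etomoxir. From airlift, separately block SLC25A1 with 2 mM benzenetricarboxylate and ATP citrate lyase with 60 µM SB204990, treating both doses as unvalidated. Assess cilia and cell health around day 10. Ciliation can fall, but experience varies among labs, so verify both effects yourself. Unchanged ciliation argues against a cytosolic shortage only once you have confirmed reduced histone acetylation and tried knockdown or BMS-303141.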